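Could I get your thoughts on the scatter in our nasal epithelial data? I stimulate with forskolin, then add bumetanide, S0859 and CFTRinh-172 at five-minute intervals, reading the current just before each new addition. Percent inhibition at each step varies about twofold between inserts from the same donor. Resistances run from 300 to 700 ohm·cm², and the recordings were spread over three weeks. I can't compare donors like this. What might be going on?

My best bet is that five minutes is too short. Bumetanide and S0859 can take 10 to 20 minutes to settle, so each reading catches an unfinished response that spills into the next. Check whether your traces are still falling at each addition.

- If they are, wait until the current changes by less than about 1% per minute.
- If the current is falling before bumetanide, correct for forskolin rundown with vehicle-only inserts.
- If scatter tracks recording date, match culture age, use fresh aliquots and run donors side by side.
- If baselines vary, add apical amiloride first, since sodium absorption can distort the percentages.

Your resistances are reasonable for nasal cultures. If scatter persists, test each inhibitor on separate inserts and compare absolute current changes too.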